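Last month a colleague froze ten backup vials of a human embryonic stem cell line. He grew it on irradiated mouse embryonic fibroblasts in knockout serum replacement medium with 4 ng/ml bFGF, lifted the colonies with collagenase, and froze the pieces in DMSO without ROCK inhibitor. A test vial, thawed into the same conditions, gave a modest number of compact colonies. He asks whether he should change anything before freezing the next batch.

He can carry on as before. Clump freezing can cost colonies when cells are adapted to human mesenchymal feeders without added bFGF. In that system, Accutase single cells can recover better, and bFGF suppresses their recovery. His feeders are mouse fibroblasts, so there is no basis for carrying that advice over. Without ROCK inhibitor, clumps remain the sensible choice, and on mouse feeders bFGF is needed to prevent differentiation. He should freeze the next batch as collagenase pieces, keep bFGF in the medium, and run his routine marker and karyotype checks.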